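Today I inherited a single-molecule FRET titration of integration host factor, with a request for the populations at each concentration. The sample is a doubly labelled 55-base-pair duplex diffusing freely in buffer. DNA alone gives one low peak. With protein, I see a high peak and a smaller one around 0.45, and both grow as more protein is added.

The natural first move is to fit three Gaussians with free areas, and here that is right. I would hesitate if the DNA were mounted on origami, because protein and carrier together can generate middle density unrelated to bending. These molecules are free duplexes, so that source is absent and I have no reason to fix or exclude an area. I will fit each histogram, check the residuals and divide each area by the sum of all three. The middle population gets reported, although its efficiency alone does not establish its structure.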